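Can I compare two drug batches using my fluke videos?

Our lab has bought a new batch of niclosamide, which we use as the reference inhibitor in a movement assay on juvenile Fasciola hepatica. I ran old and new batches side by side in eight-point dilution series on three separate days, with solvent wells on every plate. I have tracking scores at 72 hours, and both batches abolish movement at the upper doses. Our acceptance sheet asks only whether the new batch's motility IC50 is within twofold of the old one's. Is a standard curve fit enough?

Yes, fit the usual dose-response curves and compare the IC50 values. Your acceptance criterion concerns movement, which is exactly what you recorded.

People get into trouble with this assay when they turn stillness into a death count. Niclosamide can leave juveniles immobile but alive for days, so a survival figure or a claim of killing would require an independent viability test. Your sheet asks for neither. A fluke that has stopped moving counts as inhibited whatever its eventual fate, and you can finish with the data you have.

1. Inspect the recordings for tracking faults such as bubbles or debris. If the score is a total for the well, divide it by the number of flukes present.

2. Express each score as 100 × treated score / mean solvent score, using controls from the same plate at 72 hours. Control activity changes during culture, so an earlier reading would be the wrong reference.

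3. Fit each batch on each day with a four-parameter logistic curve: response = bottom + (top − bottom)/(1 + (concentration/IC50)^h), where h describes the steepness. Treat both batches alike if you constrain any parameters.

4. Check that your concentrations cover both plateaus and include points on the slope. An IC50 extrapolated beyond the tested range is too uncertain for a batch comparison.

5. For each day, calculate log10(new IC50 / old IC50). Average the three values and back-transform to obtain the geometric mean ratio. Pairing by day helps remove differences between parasite preparations.

6. Calculate a confidence interval from those three log ratios, back-transform it, and report it with the ratio. Apply your acceptance range of 0.5 to 2. If the interval is wide and crosses a limit, more independent runs will sharpen the comparison.

Record the result as "IC50 for motility inhibition at 72 hours". If it meets the criterion, sign off the new batch and use it as your reference.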